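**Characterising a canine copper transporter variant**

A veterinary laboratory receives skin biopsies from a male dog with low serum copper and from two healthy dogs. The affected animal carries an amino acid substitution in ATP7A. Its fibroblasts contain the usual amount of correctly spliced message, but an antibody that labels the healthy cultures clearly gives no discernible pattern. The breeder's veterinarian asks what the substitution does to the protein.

Immunofluorescence detects local concentration, and endogenous ATP7A rises above background chiefly where it gathers in the trans-Golgi network. A full complement of scattered molecules can thus look like none at all. Where the message is normal, consider scattering before degradation. Support for this order comes from only a handful of human cell lines, so each animal needs a direct test.

Begin by repeating the stain with a Golgi marker in two sets of cultures, one depleted of copper with bathocuproine disulphonate and one loaded with copper. The loaded healthy cells illustrate how faint normal protein can become. If the dog's cells are blank in both sets, leave the question open.

Settle it with a Western blot of equal amounts of whole-cell lysate, including healthy and ATP7A-deleted cells to identify the band. Normal intensity indicates a failure to accumulate in the Golgi, although it does not reveal the protein's destination. Reduced intensity despite normal RNA suggests instability, and a stronger band after culture at 30 °C than at 37 °C would point to misfolding.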